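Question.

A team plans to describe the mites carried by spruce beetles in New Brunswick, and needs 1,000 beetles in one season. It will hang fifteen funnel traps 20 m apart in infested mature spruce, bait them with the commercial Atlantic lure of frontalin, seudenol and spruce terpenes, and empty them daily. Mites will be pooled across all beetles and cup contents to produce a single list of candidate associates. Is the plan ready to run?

Model answer. Mites moving between beetles in a cup might seem the danger, but a pooled list does not require assigning them to individuals.

The weak point is that the whole sample depends on a ready-made imitation of a signal that varies geographically. Where an imitation differs from the local version, few animals may respond, however abundant they are. The Atlantic lure is probably such a case. Fifteen traps would yield about 375 beetles or fewer, so uncommon mites could be missed and taken to be absent.

The plan needs a different bait. MCOL, seudenol and spruce terpenes, without frontalin, reflect what eastern beetles produce and catch about four to eleven times as many. Fifteen traps should then supply upwards of 1,400, although the evidence is limited and early catches should be checked. Simply adding MCOL to the existing lure might also work, but that combination is untested, so the frontalin-free blend is the safer choice. The team should order the three components separately and omit frontalin.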